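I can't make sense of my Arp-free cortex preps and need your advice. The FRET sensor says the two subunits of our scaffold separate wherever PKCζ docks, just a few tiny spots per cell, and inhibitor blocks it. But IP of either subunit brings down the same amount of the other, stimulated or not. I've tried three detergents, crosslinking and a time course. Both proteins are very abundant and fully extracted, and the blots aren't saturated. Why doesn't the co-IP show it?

Most likely the co-IP is right, and so is the FRET. If the subunits separate only at a few tiny spots, nearly all of this abundant scaffold stays intact. Losing 1% of the complex takes your band from 100 to 99, and a blot struggles to resolve even a 20% change. Detergents, crosslinking and timing can't fix that, so I'd stop optimizing this IP.

To check, estimate the fraction of total cellular sensor fluorescence inside the spots, using acceptor excitation. That gives a rough ceiling on the loss you could see. If it is a few percent, you have your explanation.

I'd then do the following:

1. IP PKCζ with an antibody against the total protein and blot for the kinase and both subunits, comparing unstimulated, stimulated and stimulated plus inhibitor. This selects the pool that matters. If the kinase stays with one subunit, the ratio of partner to that subunit should fall on stimulation. If both fall together, it is simply binding less scaffold. The inhibitor should prevent the drop in ratio, which helps distinguish separation from a preference for already free subunit. Expect faint bands, so include an IgG control. Start with 1 to 2 mg of lysate and phosphatase inhibitors, and use your crosslinking conditions, since docking may be brief.
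2. Look for something that appears, because a gain over low background is much easier to detect. Try a phosphospecific antibody if a subunit is phosphorylated, or deplete one subunit from crosslinked lysate and blot the supernatant for its freed partner.
3. Enlarge the affected pool with constitutively active or membrane-targeted PKCζ, using kinase-dead as the control. Your original co-IP may then show a drop, although this only shows that the kinase can drive separation.

If the biochemistry remains too insensitive, make imaging your main evidence. Confirm the FRET change by donor lifetime or acceptor photobleaching, and image the two subunits separately to see whether one leaves the spots. That matters because a conformational change can also lower FRET, and it would leave the co-IP unchanged too.

Keep the blots you have, since they show that the bulk of the scaffold stays assembled, as a local mechanism predicts.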